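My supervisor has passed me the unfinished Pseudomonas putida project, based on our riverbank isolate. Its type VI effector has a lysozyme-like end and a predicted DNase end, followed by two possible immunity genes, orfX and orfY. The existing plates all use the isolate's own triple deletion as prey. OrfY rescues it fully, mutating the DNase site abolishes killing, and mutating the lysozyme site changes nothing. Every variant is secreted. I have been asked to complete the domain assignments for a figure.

These controls agree, but they all share one prey. If P. putida shrugs off a working lysozyme domain without OrfX, I would get exactly these plates. There are only isolated examples of such resistance, yet I can't label that end dead without trying another species.

First I'll put the lysozyme domain into the E. coli periplasm, testing the DNase and the secretion domain separately. Growth inhibition would justify a delivery experiment.

The big job is the attacker. Kin are immune to its remaining effectors, whereas E. coli could succumb regardless of my construct. I need all antibacterial effectors gone, immunity genes retained, Hcp secretion intact, and killing down at the secretion-deficient baseline.

Then I'll reintroduce the complete effector or either secretable truncation, with empty vector for comparison. Both prey will carry vector, orfX, orfY or both. I'll begin with a 4:1 attacker excess and four hours on agar.

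Lysozyme-dependent killing of E. coli, prevented by orfX alone, would add a second pair to the figure. No killing would send me to other prey or conditions.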